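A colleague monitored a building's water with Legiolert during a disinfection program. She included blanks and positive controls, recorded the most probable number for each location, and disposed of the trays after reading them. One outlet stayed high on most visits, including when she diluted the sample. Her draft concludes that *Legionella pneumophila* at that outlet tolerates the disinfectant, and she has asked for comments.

The conclusion is premature, because nothing here identifies what grew. Her controls show that the reagents worked, and dilution only extends the counting range. A different bacterium established at that outlet could turn wells brown or turbid on every visit, so repetition is no reassurance.

Since the trays are gone, she should describe those readings as presumptive and collect about a liter from each location again, concentrating the surplus for BCYE plating and qPCR.

The essential change is to hold each new tray and test a random selection of its large and small positive wells by *L. pneumophila*-specific PCR, working at BSL-2. Every location needs this, as true and false positives can dominate different parts of one system. Where all tested wells confirm, she can report the value and how many she tested. Elsewhere, she must test the other positives and recompute from confirmed wells, or report the tray as unquantifiable.

Only then can she judge the disinfectant. Meanwhile, she should not assume that the outlet is free of *L. pneumophila*.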